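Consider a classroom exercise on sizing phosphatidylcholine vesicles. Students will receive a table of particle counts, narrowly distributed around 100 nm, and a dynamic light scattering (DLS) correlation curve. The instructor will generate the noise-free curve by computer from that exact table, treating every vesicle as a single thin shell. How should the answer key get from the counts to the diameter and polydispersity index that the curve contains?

A DLS field correlation arises as a sum of exponential decays, each weighted by the light its particles scatter. For counts nᵢ of thin shells with radii rᵢ, at scattering vector q, the normalized weights are

wᵢ ∝ nᵢrᵢ⁴[sin(qrᵢ)/(qrᵢ)]².

Diffusion gives each size a decay rate Γᵢ = q²kT/(6πηrᵢ), where kT is thermal energy and η is viscosity. Hence g₁(t) = Σwᵢexp(−Γᵢt). Expanding at short times gives

ln g₁(t) ≈ −Gt + Vt²/2,

with G = ΣwᵢΓᵢ and V = Σwᵢ(Γᵢ − G)². These are the first two cumulants.

When counts come from nanoparticle tracking of real extruded phosphatidylcholine vesicles, applying such weights makes the sample look more uniform than measured DLS indicates. Here, the curve is computed from the table itself. No vesicle is missed or missized, every shell obeys the model, and any suppression of the tails enters both sides identically.

The answer key should therefore convert the counts to intensity weights and give the diameter as q²kT/(3πηG) and the polydispersity index as V/G².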